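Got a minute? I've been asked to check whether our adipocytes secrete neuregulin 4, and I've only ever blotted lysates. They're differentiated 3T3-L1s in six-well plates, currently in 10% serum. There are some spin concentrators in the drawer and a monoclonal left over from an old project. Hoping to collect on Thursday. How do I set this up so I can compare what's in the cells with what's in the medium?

Collect in serum-free medium, concentrate it, and blot it beside lysate from the same wells. First check your monoclonal: it must recognize mouse NRG4 and bind the extracellular EGF-like domain, which is the part that gets shed. Also check that the concentrators have a 3 kDa cutoff, since that fragment is only about 6 to 7 kDa before any glycosylation.

On Wednesday, wash gently three times with warm PBS and add 1 ml of serum-free DMEM per well, without BSA. Collect after 16 to 24 hours, pooling three wells per sample. Spin at 300 g for 5 minutes, then 3,000 g for 10, add protease inhibitors, and concentrate cold to about 60 µl. Lyse the cells in 150 µl RIPA per well, spin, and avoid the fat layer.

Use a Tris-tricine gel, 0.2 µm PVDF and a short transfer. Include recombinant NRG4 and concentrated unconditioned medium, and record what fraction of each sample you load so you can compare totals. The cellular precursor should run higher than the shed form. Tubulin in the medium flags cell lysis, while adiponectin confirms secretion.

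A blank medium lane won't rule out secretion, as levels may be low. In that case, pool more wells or try a validated mouse ELISA, and check Nrg4 expression by qPCR.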